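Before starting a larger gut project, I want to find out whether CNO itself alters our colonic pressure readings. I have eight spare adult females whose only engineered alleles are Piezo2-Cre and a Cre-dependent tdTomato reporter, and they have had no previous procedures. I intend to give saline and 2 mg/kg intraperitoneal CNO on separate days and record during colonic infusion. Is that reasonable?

Yes, go ahead. CNO is dangerous to females that express hM3Dq throughout the Piezo2 lineage, where lower doses and intrathecal delivery have not provided a usable window and expression must be restricted instead. Your mice carry a fluorescent reporter and no hM3Dq, so that hazard is absent and 2 mg/kg is an ordinary control dose. Counterbalance the treatment order, leave several days between sessions, keep the recording delay constant, and compare each mouse with herself. The result will address CNO's own effects, but it cannot establish safety in receptor-expressing animals.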